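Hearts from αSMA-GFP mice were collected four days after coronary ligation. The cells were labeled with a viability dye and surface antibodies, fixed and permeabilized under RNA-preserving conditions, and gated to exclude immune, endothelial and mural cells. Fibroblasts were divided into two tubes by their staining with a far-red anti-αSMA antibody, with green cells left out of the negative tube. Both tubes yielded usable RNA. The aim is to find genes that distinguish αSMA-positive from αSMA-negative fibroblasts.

Start from what each tube contains. Suppose a gene averages A in αSMA-positive cells and B in negative cells, with similar total RNA per cell. If a fraction c of the negative tube is really positive, that tube reads cA + (1 − c)B. Subtracting this from a pure positive tube gives (1 − c)(A − B), so the measured difference shrinks as c grows.

The value of c becomes large when cells are classified by a promoter-driven reporter while the marker is switching on. GFP can appear days after the protein, leaving most early myofibroblasts among the dark cells.

Here, however, the antibody decided which cells were positive. A fibroblast containing αSMA entered the positive tube whether or not it had turned green. Reporter delay therefore adds nothing to c, and the ordinary comparison estimates A − B.

Go ahead with fixation-compatible libraries after routine checks of staining controls, sort purity and Acta2 enrichment. Test positive against negative fractions, paired by mouse, and interpret the results as differences between fibroblasts with and without detectable αSMA.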